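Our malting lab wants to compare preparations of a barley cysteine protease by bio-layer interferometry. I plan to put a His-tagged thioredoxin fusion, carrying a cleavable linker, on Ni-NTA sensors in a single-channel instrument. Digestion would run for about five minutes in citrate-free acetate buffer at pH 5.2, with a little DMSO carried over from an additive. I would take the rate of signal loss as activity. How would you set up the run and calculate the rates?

Your main risk is confusing substrate that washes off with substrate that is cut. With His6-MBP-fluorescent protein fusions near pH 5.5, in short, room-temperature BLItz runs in high-salt buffer, signal falls during a first tube wash and stops falling in a following drop. Subtracting the first wash there overestimates reaction drift. Your protein, buffer and run length differ, so treat this as something to check, starting from the same sequence.

1. Load purified substrate at 14 µM for 60 seconds in a 4 µL drop.
2. Wash for 60 seconds in a 250 µL tube.
3. Wash for 30 seconds in a 4 µL drop of reaction buffer.
4. Add another wash with DMSO matched to the reaction.
5. Run digestion in a 4 µL drop.
6. Repeat everything with buffer alone and with fully inhibited protease, recording each for the full five minutes.

Those controls matter most, since they measure loss at the same stage and in the same vessel as digestion.

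Before using your preparations, find out whether the vessel matters. The flattening could come from rebinding in the drop or from loose protein having already gone. Pass one loaded sensor through enzyme-free buffer in a tube, a drop, a fresh tube and a fresh drop, for 60 seconds each. Compare slopes and ignore transfer jumps.

If the decline resumes in the second tube and stops again in the drop, measure in drops. If the second tube stays flat, washing time explains it and either vessel will do. If the drops decline too, subtract a matched blank, and try a pH above 6 if the protease tolerates it, since His-tag binding weakens below about that value.

Calculate activity as the sample's initial rate of signal loss minus the blank's rate over the same interval. Once the inhibited control tracks the blank, rank your preparations by that difference at similar substrate loading.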